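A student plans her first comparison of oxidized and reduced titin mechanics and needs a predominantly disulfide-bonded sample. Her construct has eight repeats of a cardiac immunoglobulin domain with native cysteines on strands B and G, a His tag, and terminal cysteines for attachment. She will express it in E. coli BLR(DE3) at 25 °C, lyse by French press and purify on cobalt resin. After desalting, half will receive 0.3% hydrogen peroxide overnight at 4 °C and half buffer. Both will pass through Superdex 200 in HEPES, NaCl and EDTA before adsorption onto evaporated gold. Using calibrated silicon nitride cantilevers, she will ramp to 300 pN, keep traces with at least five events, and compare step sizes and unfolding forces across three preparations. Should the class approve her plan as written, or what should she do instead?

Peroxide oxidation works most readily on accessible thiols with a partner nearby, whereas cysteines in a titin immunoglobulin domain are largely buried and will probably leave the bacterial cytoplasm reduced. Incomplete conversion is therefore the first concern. Can one cold night overcome that burial? Principles cannot give the rate, but experiments on just a few such domains indicate that peroxide alone leaves them mostly reduced even after days, while copper catalysis converts most overnight.

She should therefore revise the plan, adding 1 mM CuCl₂ with the 0.3% peroxide in chelator-free buffer. A 30-minute treatment with 20 mM TCEP on ice before the Superdex column will then restore the attachment thiols and spare buried disulfides.

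The smallest check is one pulling session on the first preparation. Mostly 6 nm steps mean that the B–G bond has formed and she can continue. Mostly 26 nm steps, like the untreated half, mean that the domains remain reduced and the copper treatment needs room temperature.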